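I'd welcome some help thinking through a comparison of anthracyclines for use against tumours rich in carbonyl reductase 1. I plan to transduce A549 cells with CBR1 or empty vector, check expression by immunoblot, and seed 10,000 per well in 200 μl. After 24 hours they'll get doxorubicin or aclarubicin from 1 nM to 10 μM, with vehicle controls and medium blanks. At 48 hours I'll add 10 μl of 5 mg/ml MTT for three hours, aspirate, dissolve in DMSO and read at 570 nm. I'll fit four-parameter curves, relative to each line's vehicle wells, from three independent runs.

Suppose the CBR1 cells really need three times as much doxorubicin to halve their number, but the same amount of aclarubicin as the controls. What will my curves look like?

MTT reports reducing activity, so it is worth asking whether overexpressing a reductase could distort the comparison. Any constant change in formazan per cell cancels when you normalise each line to its own vehicle wells. CBR1 would have to alter that signal in a dose-dependent way, and substantially, to hide a threefold shift, which is unlikely.

Doxorubicin-arrested cells can also enlarge and reduce more MTT each, while your vehicle wells may approach confluence. Both effects can raise the apparent IC50 above the dose that halves cell number, but they should affect the two lines similarly at equivalent levels of damage. Drug colour matters little, because you aspirate the medium and both drugs absorb mainly well below 570 nm.

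You should see descending sigmoid curves, with the CBR1 doxorubicin curve shifted about threefold to the right, or roughly half a log unit, and the two aclarubicin curves essentially overlapping. For example, a control doxorubicin IC50 of 0.3 μM would become about 0.9 μM. The curves may not reach zero by 48 hours, and the CBR1 doxorubicin curve may have a poorly defined bottom at 10 μM, so compare the concentrations giving 50% of vehicle signal as well as the fitted midpoints.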